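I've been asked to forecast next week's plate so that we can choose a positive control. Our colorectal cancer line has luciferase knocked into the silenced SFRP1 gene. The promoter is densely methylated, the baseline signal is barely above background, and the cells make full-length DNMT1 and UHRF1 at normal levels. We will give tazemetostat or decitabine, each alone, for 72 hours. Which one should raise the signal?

Dense methylation generally keeps a gene silent under EZH2 inhibition as long as DNMT1 is intact. The exception arises with scarce, truncated DNMT1, which probably recruits histone-modifying repressors poorly. There, an EZH2 inhibitor alone can raise a reporter roughly tenfold or more without demethylating it.

Our cells have normal amounts of full-length DNMT1, so the usual forecast holds, and demethylation generally has to come first. I expect little from tazemetostat, and induction with methylation loss from decitabine. I'll use decitabine as the positive control and divide each treated signal by the vehicle signal.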